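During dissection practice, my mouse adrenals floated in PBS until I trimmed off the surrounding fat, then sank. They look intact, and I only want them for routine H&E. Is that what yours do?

I don't dissect mice myself, but that's exactly what adrenals should do. Fat is less dense than PBS and buoys them up, so they sink once it's trimmed off.

For H&E, fix them promptly in 10% neutral buffered formalin overnight, then transfer to 70% ethanol. A thin rim of fat is fine and gives you something to grip without crushing the cortex. Use biopsy paper or a fine mesh cassette so they don't get lost in processing.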